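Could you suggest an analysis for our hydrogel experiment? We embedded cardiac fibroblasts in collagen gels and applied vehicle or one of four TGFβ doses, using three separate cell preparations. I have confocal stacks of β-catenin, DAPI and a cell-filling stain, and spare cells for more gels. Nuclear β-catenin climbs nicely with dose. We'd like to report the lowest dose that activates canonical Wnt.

Build your dose curve from each cell's nuclear:cytoplasmic β-catenin ratio. Your present curve could simply track abundance, because TGFβ can boost the protein in every compartment, including its so-called active form, with no gain in Wnt transcription.

First, prepare secondary-only gels, plus gels containing APC-depleted cells and their non-targeting controls. APC depletion should lift the ratio and show how large a response your stacks can reveal.

Next, segment nuclear and cell volumes, treating the difference as cytoplasm. Remove each compartment's secondary-only background from its mean, and divide the nuclear result by the cytoplasmic one. If cell shape changes with dose, see whether a thin shell around the nucleus agrees.

Then compare each dose with vehicle within each preparation, plotting both intensities beside the ratio. A dose is a candidate only if nuclear signal and ratio increase together. There may be none, as the ratio can dip while nuclei brighten.

Finally, measure AXIN2 across the doses at equal serum. Experience with TGFβ differs among laboratories, and your cardiac cells could respond with real activation.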